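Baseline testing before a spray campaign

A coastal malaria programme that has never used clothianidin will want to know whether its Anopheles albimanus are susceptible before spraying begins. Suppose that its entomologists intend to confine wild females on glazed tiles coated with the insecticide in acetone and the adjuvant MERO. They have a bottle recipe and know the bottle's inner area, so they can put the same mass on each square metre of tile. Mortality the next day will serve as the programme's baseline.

The tile dose has to come from a dose-response curve made on tiles. In Anopheles stephensi, clothianidin with MERO is much less potent on glazed tiles than in bottles, so an area-matched dose can leave susceptible females alive. Assume that An. albimanus needs its own calibration, or the baseline could record resistance that does not exist.

The most influential choice is the MERO concentration. At the 800 ppm recommended for bottles, the gap in An. stephensi exceeds a hundredfold, whereas at 2000 ppm it is roughly tenfold. Use 2000 ppm throughout, and deal with the remaining gap as follows.

1. Prepare clothianidin dilutions in acetone with MERO, spanning several orders of magnitude up to 10 mg/ml.
2. Spread 1125 µl on each 15 × 15 cm tile and dry it for 60 minutes. Multiplying mg/ml by 50 gives mg/m², so the highest dose is 500 mg/m².
3. Prepare uncoated, acetone-only and MERO-only controls. The last is needed because 2000 ppm exceeds the WHO sublethal levels of 200–1500 ppm.
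4. Take non-blood-fed females, aged 2–3 days, from a susceptible An. albimanus colony. Expose three groups of 10 to each treatment for 30 minutes.
5. Provide 10% dextrose after 4 hours and count deaths at 24 hours.
6. Discard runs with control mortality above 20%. At 5–20%, use Abbott's correction: corrected mortality = 100 × (T − C)/(100 − C), where T and C are the treated and control percentages.
7. Fit mortality against log dose and estimate the LC99.9, the dose that kills 99.9%.

The first discriminating dose to try is twice this LC99.9, and it remains provisional without multi-centre validation. Test the coastal females at that dose, with 2000 ppm MERO and the same timings, and record their mortality as the baseline.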